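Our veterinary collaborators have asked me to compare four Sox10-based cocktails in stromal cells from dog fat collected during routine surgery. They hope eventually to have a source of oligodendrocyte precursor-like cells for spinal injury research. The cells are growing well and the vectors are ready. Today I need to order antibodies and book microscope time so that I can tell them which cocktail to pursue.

I should rank by the percentage of small, branched cells positive for myelin-associated glycoprotein (MAG), at four and six weeks. In rat fat stroma, conversion first shows at three to four weeks, and MAG, initially absent, appears unusually early. O4 overrates cocktails because Sox10 alone induces it, along with proliferation, while MBP, MOG, CNPase and O1 are there from the start. Dogs may differ, so I'll check the timing with extra plates and drop any marker, even MAG, that is widespread in vector-only or Sox10-only wells.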